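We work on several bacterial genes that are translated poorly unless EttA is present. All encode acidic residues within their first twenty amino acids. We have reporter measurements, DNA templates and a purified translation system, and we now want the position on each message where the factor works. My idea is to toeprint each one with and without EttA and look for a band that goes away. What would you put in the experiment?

Add a third treatment, the trapping mutant EttA-EQ2. Acidic nascent peptides can destabilise ribosomes, and a ribosome that has left the message cannot block reverse transcriptase. Your two lanes could therefore look identical at a real site of action.

In EttA-EQ2, both catalytic Walker B glutamates are replaced by glutamines. It enters ribosomes with an empty E site and cannot hydrolyse ATP to exit. Some are caught at the start codon, but enough can elongate to be caught at the motif.

1. Purify both forms of EttA. Keep the mutant repressed until induction, since it arrests growth.
2. Pair each native template with one whose acidic residues are changed to asparagine or glutamine.
3. Translate both with buffer, active EttA or EttA-EQ2, making six reactions per gene. Begin at 5 µM protein, and titrate the mutant down if it yields only an initiation band.
4. Mark initiation on every template with retapamulin or thiostrepton. Run ribosome-free controls and sequencing ladders too.
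5. Place the P-site codon about 15 to 16 nucleotides upstream of each toeprint.
6. Count an internal band as motif-specific only when it disappears from the identically treated neutral template. This is essential for the mutant, which inhibits translation in its own right.

A buffer band that active EttA removes indicates a rescued stable stall, and that gene needs no further trapping. A band missing with buffer but present with the mutant suggests a captured unstable complex. A weaker band there with active EttA is compatible with rescue.

Support for this approach is qualitative and limited to a few templates, so check each assignment with reporter point mutations. These also identify the causal residue, which the P-site position cannot do alone. To claim that ribosomes actually drop off, you would need a separate test, such as detecting released peptidyl-tRNA.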